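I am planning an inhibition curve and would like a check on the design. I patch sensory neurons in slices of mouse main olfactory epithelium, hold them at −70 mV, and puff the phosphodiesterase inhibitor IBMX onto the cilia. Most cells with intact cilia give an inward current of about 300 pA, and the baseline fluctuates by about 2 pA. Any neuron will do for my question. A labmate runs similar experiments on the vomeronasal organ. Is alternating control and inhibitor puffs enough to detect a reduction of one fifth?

Yes, provided the responses repeat well, and you can keep your present stimulus.

The design does run into trouble in your labmate's tissue. Vomeronasal neurons stimulated with 1:100 urine pass only a few picoamperes at −70 mV, so partial block amounts to less than a picoampere. It is then worth screening for the uncommon apical cells that respond to 10 nM E1050, a sulfated estrogen that can evoke roughly 500 pA. You are recording from main olfactory neurons, and most already give 300 pA. One fifth of that is 60 pA, about thirty times your noise, so the reason for changing stimulus is absent.

Proceed in the ordinary way.

1. Match the solvent concentration in all solutions, and fix the puff position, pressure and duration.
2. Give several puffs in vehicle. Lengthen the interval until adaptation no longer carries over from one to the next, and note any rundown.
3. Calculate the coefficient of variation (CV) of those peaks as their standard deviation divided by their mean.
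4. Choose the number of puffs per condition, n, so that CV × √(2/n) is below about 0.07. This approximates the standard error of a small fractional block. For a CV of 0.10, five puffs are enough.
5. Equilibrate the slice with inhibitor, include it in the puff solution, and repeat the series.
6. Calculate 1 − I(inhibitor)/I(control) within each neuron, then wash and confirm recovery.
7. Repeat across concentrations and cells, and fit the curve.

Call the midpoint an apparent IC50. The IBMX response depends on cyclic AMP production, cyclic nucleotide-gated channels and calcium-activated chloride channels, and this experiment alone will not tell you which of them your compound affects.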